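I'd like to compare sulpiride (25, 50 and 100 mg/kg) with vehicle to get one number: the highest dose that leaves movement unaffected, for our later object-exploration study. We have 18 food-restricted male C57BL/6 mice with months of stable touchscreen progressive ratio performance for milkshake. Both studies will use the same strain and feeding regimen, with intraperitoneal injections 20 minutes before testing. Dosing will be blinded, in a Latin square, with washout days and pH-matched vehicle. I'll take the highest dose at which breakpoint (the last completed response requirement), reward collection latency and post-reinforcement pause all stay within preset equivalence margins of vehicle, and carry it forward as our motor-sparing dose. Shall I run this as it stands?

The number I need is a dose that spares movement during object exploration. Blinding, the Latin square, washout and matched vehicle cover bias, order and injection effects. Equivalence margins also stop noisy data from passing as no effect, provided the confidence intervals must fit inside them.

Sulpiride enters the brain slowly, so its effect may still be growing at 20 minutes. Both studies share that delay, although exposure only matches if they cover similar periods afterwards.

Once D2 receptors are blocked, the effect could appear as less willingness to work, slower movement or less spontaneous initiation. Which would these readouts catch? Breakpoint mainly reflects effort, and pausing mixes motivation with movement, so either could reject a dose that leaves movement intact. Collection latency is closer, but it times a short, cued trip that a hungry mouse has rehearsed for months.

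Does requiring all three to pass at least make the choice conservative? Only if one is as sensitive as exploration, and I cannot assume that. Extensive training and strong reward cues tend to make actions less dependent on dopamine. Exploring an arena is self-initiated and earns no milkshake. A mouse could therefore work and collect normally, yet walk and rear less around objects. Matching strain and feeding does not close that gap, and the later study could mistake reduced movement for altered curiosity or memory.

I would not run this as it stands. I would keep the doses and blinded Latin square, but make the deciding measurement video-tracked locomotion in the empty exploration arena, over the same post-injection window as the planned object test. Because activity falls with repeated exposure, I would include session in the analysis. I would then carry forward the highest dose, if any, whose distance travelled and time moving stay within preset equivalence margins.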